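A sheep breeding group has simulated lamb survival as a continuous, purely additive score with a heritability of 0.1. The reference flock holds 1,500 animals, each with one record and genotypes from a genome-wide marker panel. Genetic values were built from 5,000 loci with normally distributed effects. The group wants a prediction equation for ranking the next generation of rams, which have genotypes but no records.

Start by counting the causal loci, because that number largely decides which model ranks animals best. Each locus with allele frequency p and effect a contributes variance 2p(1−p)a². With only about 50 loci, a handful carry much of the total, and a tuned random forest can beat GBLUP even with few, noisy records. Here the variance is spread over 5,000 loci, so trees have no major regions to concentrate on. Ordinary GBLUP is the right choice.

Its equation follows from that architecture. Write the records as y = μ + Zb + e, where Z contains allele counts centred by subtracting 2p. Many small effects justify giving every marker effect in b the same prior variance. The breeding values Zb then have covariance proportional to G = ZZ′/[2Σp(1−p)]. Conditioning on the records gives candidate predictions of Gcr(Grr + λI)⁻¹(y − μ), where c denotes candidates and r denotes reference animals. The ratio λ is (1 − h²)/h², which equals 9 here. Rank the rams on these predictions, and check that regressing true on predicted values gives a slope near one.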